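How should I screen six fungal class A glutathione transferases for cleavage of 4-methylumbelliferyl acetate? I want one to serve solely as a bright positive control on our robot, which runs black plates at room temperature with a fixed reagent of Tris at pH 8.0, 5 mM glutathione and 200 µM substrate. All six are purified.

**Best answer:** Testing several enzymes in one mixture can shortchange those that prefer another. These isoforms can cleave the ester slowly without glutathione, a reaction useful for reporting ligand binding, and adding glutathione speeds some while silencing others. A general survey therefore scores both conditions.

That only misleads, though, if the enzyme could be used under conditions other than those tested. Yours will always work in 5 mM glutathione, so a silenced isoform really is useless to you.

Screen in the robot's own reagent, starting at 2 µM enzyme. Excite at 355 nm, read at 460 nm, subtract an enzyme-free blank, and choose the isoform with the steepest reproducible initial slope.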